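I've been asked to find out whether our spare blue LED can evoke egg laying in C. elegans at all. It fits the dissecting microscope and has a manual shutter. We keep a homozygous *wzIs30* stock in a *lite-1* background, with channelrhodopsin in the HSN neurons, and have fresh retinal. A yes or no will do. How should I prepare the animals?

I'd be trusting an engineered stock to have a working circuit, and a stock's own defects can be mistaken for failure of the thing under test. This one has such a defect: some *wzIs30* homozygotes develop abnormal HSNs. In a mutant comparison, unequal damage could imitate a signaling defect, which is why one uses heterozygotes and checks their anatomy.

To mislead me, though, the damage would have to change my answer. I'm comparing no genotypes and estimating no rate. A few unresponsive worms can't hide laying by the rest, or make a useless lamp seem effective.

So I'll pick about twenty late L4s straight from the homozygous stock, give them 24 hours on retinal, and illuminate for 60 seconds. Clear laying, absent from the usual no-retinal controls, will mean yes.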